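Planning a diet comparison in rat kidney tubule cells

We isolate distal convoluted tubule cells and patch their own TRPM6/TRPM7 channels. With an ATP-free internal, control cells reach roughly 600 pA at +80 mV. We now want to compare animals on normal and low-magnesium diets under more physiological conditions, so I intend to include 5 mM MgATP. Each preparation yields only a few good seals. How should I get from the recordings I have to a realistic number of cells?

Best answer: Scale your expected amplitude down with the native MgATP curve before calculating anything else. Use I = I0 / (1 + ([MgATP]/IC50)^h), starting with an IC50 of 3.2 mM and h of 1.8. At 5 mM, roughly 30% remains, turning your 600 pA into about 185 pA.

You may have read that TRPM6 makes the channel insensitive to MgATP, but that describes overexpression. At endogenous levels it weakens inhibition only about twofold, the IC50 without it being around 1.5 mM. These values are for mouse trophoblast stem cells and may not transfer exactly to rat kidney. Cells with little TRPM6 could retain as little as 60 pA.

Then work through the following steps.

1. Settle the concentration. Cytosolic MgATP is roughly 2–7 mM, so 5 mM is defensible if you accept small currents, while 2 mM should preserve about 420 pA. For kinase supply alone, you would use 1–2 mM with a signalling control, and for relief from inhibition you would stay near the IC50.

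2. Equalise free Mg2+ between internals. It is an inhibitor in its own right, half-blocking at about 0.6–0.7 mM, and MgATP still inhibits once it is matched.

3. Interleave ATP-free and candidate internals within pilot preparations. Allow around 400 seconds for full development and measure at +80 mV, as bath divalents leave very little inward current. If the ratio misses the prediction, run a concentration series and fit your own parameters.

4. Confirm that the current rectifies outwardly and is suppressed by high internal Mg2+. Do not take a large drop with MgATP as proof that your cells have lost TRPM6.

5. Base cell numbers on the amplitude and variance in the final internal, allowing for cells that share an animal. Leak and noise will make up more of the signal there, so your existing recordings could promise more power than you will have.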